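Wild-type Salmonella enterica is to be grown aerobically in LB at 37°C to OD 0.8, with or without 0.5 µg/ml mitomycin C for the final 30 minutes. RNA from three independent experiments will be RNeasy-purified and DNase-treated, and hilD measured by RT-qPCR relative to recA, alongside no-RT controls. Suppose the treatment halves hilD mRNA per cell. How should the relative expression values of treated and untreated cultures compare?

Your readout is the amount of hilD cDNA divided by the amount of recA cDNA, so it responds just as strongly to a change in either. A halving of hilD will read as 0.5 only if recA mRNA per cell stays constant. However, mitomycin C crosslinks DNA and triggers the SOS response, in which activated RecA promotes self-cleavage of the LexA repressor, and recA is itself a LexA-repressed gene. In wild-type Salmonella, 0.5 µg/ml for 30 minutes is ample to induce it. Even a twofold rise would double your apparent effect, and my rough expectation is a rise of five- to twentyfold.

Consider what you would see if the drug did nothing to hilD. The ratio would still fall to roughly 0.05–0.2 of the untreated value, reproducibly across all three experiments, and would look like strong repression.

Residual genomic DNA could also contribute to both signals and compress the differences. It would need to be a sizeable share of the template to matter, which is unlikely after DNase treatment, and your no-RT controls would reveal it. Clean controls will say nothing about recA induction, though, because that extra signal is real mRNA.

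The treated cultures should therefore come out far below half the untreated value. The result will be 0.5 divided by the fold induction of recA, or roughly 0.025–0.1, an apparent ten- to fortyfold repression that mostly reflects the reference gene. Normalise instead to two or three genes outside the SOS regulon, with gyrB, rpoD and gmk as candidates, after checking that their Cq values hold steady under treatment at equal RNA input. Keep recA as a positive control for DNA damage. Against stable references, hilD should shift by about one cycle, giving the expected 0.5.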